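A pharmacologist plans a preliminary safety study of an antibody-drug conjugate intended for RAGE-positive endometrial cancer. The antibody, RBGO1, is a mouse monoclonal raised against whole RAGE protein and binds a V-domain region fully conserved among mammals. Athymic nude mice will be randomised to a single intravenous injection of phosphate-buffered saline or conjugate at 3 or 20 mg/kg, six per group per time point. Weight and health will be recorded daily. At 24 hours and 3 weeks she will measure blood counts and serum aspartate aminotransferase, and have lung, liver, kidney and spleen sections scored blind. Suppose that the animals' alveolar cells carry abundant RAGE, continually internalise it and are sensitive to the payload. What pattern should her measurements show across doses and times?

Mice would be falsely reassuring if RBGO1 bound only human RAGE, but its binding region is fully conserved, so mouse receptor should be recognised too. Affinity would have to fall enormously to matter: these doses give initial plasma concentrations of roughly 0.4 and 3 µM, and even the fraction reaching the alveolar interstitium should engage the receptor.

The saline comparison also leaves something uncancelled, since treated mice receive payload that can cause injury independently of RAGE. That could plausibly affect liver and marrow at 20 mg/kg, but would not conceal lung damage. Formally attributing that damage to RAGE would take a non-binding conjugate control.

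On your assumptions, expect dose-dependent injury concentrated in the lung. At 24 hours there may be little to see, because uptake, payload release and cell death take time. Over the following days to weeks, expect alveolar damage, oedema and inflammation, with weight loss and possibly laboured breathing at 20 mg/kg, and milder effects at 3 mg/kg. Three-week sections should show persisting injury or repair, with septal thickening and type II cell hyperplasia, although some high-dose mice may need euthanasia earlier. Saline controls should remain normal. Other organs, blood counts and aspartate aminotransferase may change only modestly or transiently, so lung histology is the deciding measurement.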